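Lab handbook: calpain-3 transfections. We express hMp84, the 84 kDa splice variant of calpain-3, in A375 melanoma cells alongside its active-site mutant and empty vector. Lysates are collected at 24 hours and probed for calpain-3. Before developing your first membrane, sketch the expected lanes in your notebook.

1. Draw substantial, comparable 84 kDa bands for both constructs. The muscle isoform destroys itself rapidly, but this variant is processed differently in melanoma cells.
2. Give both lanes matching fragments, including one near 60 kDa, equal or somewhat lighter in the mutant. The mutation removes only self-cleavage, so other proteases may still cut.
3. Check activity separately, ideally by substrate cleavage. Despite similar lanes, essentially only the wild type harms cells.
4. Compare your sketch with the membrane, because this expectation rests on limited, qualitative evidence.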